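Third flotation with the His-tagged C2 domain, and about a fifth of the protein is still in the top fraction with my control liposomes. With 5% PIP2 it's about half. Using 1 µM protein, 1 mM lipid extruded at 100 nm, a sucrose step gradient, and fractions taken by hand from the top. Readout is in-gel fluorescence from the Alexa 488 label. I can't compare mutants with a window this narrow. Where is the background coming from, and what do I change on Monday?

The likeliest sources are carryover during fractionation and real binding to your control lipids, especially if they contain PS. A tube without liposomes separates the two: protein still at the top means carryover, while a clean top means the background needs lipid.

For carryover, load the sample at the bottom in 30% sucrose, overlay with a taller 25% layer and then buffer, and brake gently. Collect the same small top volume each time. About 0.1% rhodamine-PE makes the band visible and lets you normalise to lipid recovery.

For real binding, reduce PS, use 150 mM salt and control free calcium, since many C2 domains bind PS or even PC with calcium present. Drop the lipid to about 0.25 mM too, because 1 mM may saturate PIP2 binding while boosting weak background. Omit any nickel lipid, which would capture the His tag.

On Monday, preclear the protein at 100,000 g for 15 minutes and run six wild-type tubes: no lipid, PC alone, and control and PIP2 liposomes at both 1 and 0.25 mM. If PC alone stays high, cleave the tag and test unlabelled protein with SYPRO Ruby, although Alexa 488 is rarely sticky. Compare mutants at a lipid concentration giving roughly half-maximal wild-type binding, where affinity losses show clearly.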